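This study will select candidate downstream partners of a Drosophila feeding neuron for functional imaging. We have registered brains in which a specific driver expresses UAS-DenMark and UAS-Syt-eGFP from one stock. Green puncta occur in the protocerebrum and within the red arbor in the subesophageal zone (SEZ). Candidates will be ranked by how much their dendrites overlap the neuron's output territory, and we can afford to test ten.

SEZ candidates will remain unranked until reporter-only controls are complete. This reporter can label the SEZ aberrantly regardless of driver specificity, so even reproducible puncta could nominate false partners. Because the evidence is only qualitative, we will cross our stock to flies lacking Gal4 and stain and image the progeny identically alongside experimental brains. In both regions, the output territory will include only puncta that follow membrane-labeled branches in single sections and clearly exceed the local control range. SEZ signal that passes will enter the ranking. Otherwise, local output will be recorded as unproven.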